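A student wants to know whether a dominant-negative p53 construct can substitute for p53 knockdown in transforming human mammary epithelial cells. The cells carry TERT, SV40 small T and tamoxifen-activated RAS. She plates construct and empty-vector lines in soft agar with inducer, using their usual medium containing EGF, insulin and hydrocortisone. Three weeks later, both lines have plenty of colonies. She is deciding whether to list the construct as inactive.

**1. The empty-vector cells grew well despite having intact p53. Why does that matter?**

It leaves little room to detect an increase. Uninterrupted EGF, insulin and hydrocortisone can support colonies in these cells, perhaps by removing the stress that engages p53. A working construct could therefore look inactive.

**2. How should she repeat the assay?**

She should wash uninduced cells and plate them with inducer in both agar layers and the overlay, omitting all three supplements for three days. She should then feed complete medium plus inducer every two to three days and count at about three weeks. Continuously supplemented wells, uninduced wells and a p53 shRNA line belong alongside. The schedule rests on knockdown in one cell system, so the shRNA line checks that it works in hers.

**3. What can she conclude if only the construct and shRNA lines now grow well?**

The construct mimics p53 loss in permitting colony formation after transient supplement deprivation. That advantage may involve stress tolerance as well as anchorage independence.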